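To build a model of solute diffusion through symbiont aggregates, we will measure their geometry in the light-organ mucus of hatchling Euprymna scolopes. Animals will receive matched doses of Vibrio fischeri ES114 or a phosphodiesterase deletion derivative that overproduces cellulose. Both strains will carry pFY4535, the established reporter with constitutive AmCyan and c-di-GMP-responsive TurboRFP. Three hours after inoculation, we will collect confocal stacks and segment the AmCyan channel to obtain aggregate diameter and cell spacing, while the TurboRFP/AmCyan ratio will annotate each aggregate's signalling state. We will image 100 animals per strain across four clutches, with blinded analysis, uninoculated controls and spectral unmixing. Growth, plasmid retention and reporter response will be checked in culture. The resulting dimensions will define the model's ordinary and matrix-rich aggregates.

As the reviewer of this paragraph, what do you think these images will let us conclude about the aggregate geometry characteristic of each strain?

Every aggregate measured here will consist of bacteria carrying pFY4535, and its outline will depend on which cells are bright enough in AmCyan. Treating those dimensions as characteristic of each strain assumes that the reporter neither changes aggregation nor reveals the two strains unequally.

Several other concerns are already answered. Uninoculated controls and unmixing address host autofluorescence and bleed-through, matched doses limit inoculum effects, and blinded analysis across four clutches guards against observer bias and an unusual family. A hundred animals per strain should give good precision, but cannot expose a bias present in every animal.

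The reporter could introduce such a bias. Maintaining a plasmid and making two fluorescent proteins costs the cell something, and the mutant should make more TurboRFP because its c-di-GMP is higher. The same plasmid therefore need not impose the same burden. It could alter adhesion or matrix production, or reduce AmCyan brightness so that segmentation misses cells, shrinking apparent diameters and widening apparent spacing. Normal growth, retention and response in culture would exclude a gross defect, but would say little about how cells gather in host mucus. I regard this as a credible risk, though its size is uncertain.

There is also a firmer limit. AmCyan marks cytoplasm, so a gap between cells could contain cellulose, Syp polysaccharide, host mucus or water, and matrix beyond the outermost cells will be invisible. Those alternatives could have different consequences for diffusion.

I am confident that the images can describe the arrangement of detectable, reporter-bearing cells at three hours, but they would not alone establish each strain's native geometry. I would support the work with one added comparison, in which a subset of animals receives each strain with or without the plasmid, and all are measured using the same independent bacterial stain. If those dimensions agree with each other and with AmCyan, they can enter the model as cell cluster geometry, with matrix extent stated as an assumption.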